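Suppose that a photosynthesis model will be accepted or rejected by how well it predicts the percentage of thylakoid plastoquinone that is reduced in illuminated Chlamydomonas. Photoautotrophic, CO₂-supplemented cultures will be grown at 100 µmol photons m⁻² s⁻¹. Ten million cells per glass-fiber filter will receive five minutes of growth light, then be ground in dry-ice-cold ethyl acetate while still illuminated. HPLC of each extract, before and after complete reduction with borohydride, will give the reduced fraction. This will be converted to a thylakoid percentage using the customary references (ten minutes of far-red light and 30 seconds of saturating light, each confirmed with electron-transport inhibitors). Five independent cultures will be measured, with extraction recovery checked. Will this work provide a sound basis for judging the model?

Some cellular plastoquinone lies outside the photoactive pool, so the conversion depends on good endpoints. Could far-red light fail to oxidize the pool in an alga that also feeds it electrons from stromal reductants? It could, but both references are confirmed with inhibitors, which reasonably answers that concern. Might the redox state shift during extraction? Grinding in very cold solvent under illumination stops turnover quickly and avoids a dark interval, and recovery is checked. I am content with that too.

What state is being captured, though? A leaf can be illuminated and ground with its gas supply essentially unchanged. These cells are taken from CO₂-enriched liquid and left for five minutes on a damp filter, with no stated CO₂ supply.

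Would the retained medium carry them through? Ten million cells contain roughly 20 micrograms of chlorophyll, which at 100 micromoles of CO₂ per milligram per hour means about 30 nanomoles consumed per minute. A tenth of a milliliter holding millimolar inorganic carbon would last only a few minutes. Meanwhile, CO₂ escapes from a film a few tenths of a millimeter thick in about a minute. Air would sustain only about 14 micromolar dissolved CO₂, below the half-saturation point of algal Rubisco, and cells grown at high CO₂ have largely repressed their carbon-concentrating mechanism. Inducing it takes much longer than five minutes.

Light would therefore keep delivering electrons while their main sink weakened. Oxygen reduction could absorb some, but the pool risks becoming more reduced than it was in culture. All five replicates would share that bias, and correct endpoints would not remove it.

Those five minutes raise a more basic question, however. The reduced reference lasts only 30 seconds, and the conversion assumes that the same molecules are accessible over both periods. If stored plastoquinone exchanges with the thylakoid pool, longer illumination could reduce molecules that the reference never reaches. An equally brief inhibitor control would miss this.

The protocol cannot tell me whether that matters. Measurements have indicated that minutes of moderate light can reduce about two-thirds of total plastoquinone in Chlamydomonas, while brief saturation reaches about half. The converted value then exceeds 100 percent. Exchange is only the suspected cause, and the evidence is limited.

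I am fairly confident that this percentage should not decide the model's fate. I would report the reduced fraction of total plastoquinone with both references, treating the conversion as an uncapped index. Keep the filters under humidified growth gas to address the carbon concern, and run a time course from 30 seconds to five minutes to see whether reduction passes the reference.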